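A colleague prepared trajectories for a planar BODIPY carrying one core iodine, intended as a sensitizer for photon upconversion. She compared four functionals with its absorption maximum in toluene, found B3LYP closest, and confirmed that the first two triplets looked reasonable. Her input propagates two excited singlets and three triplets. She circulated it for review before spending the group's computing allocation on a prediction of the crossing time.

The allocation should wait, because her comparison omits the states that carry the large spin–orbit coupling (SOC). Such coupling needs a change between perpendicular p orbitals on the same iodine. Two ππ* states lack this, but a ππ* state and an iodine lone-pair nπ* state have it. The nπ* states lie high and involve charge transfer, and B3LYP tends to set them more than 1 eV too low. Simply adding B3LYP roots would therefore overstate the mixing, which varies as roughly (SOC/gap)².

She should first locate the nπ* and C–I σ* states with ADC(2), starting from ten roots per multiplicity. Nearly degenerate singlet–triplet pairs help to flag the nπ* states. Next she should tabulate character, energy and SOC for each functional in the same triple-zeta basis and pseudopotential, including hybrids with about half exact exchange. Any that seriously underestimate the iodine states are out, even if the remaining choice puts S1 some 0.4 eV too high. That table should then determine how many states she propagates. B3LYP can still serve for a separate absorption spectrum.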